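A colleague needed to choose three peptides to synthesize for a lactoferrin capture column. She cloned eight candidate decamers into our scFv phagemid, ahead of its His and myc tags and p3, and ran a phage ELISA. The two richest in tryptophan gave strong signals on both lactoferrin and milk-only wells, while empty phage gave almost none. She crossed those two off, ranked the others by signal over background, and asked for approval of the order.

Hold the order and retest both rejected peptides with only three alanines between peptide and p3. A hydrophobic peptide combined with a long tagged linker can bind blocked wells despite being selective, and empty phage never tests that combination.

Delete the tags and any amber codon by inverse PCR. Titrate both formats at matched virion concentrations on lactoferrin and milk, including peptide-free phage for each. Reinstate any candidate that loses background but keeps target binding. Evidence for this fix is narrow, so let the retest decide, then confirm selectivity on resin.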